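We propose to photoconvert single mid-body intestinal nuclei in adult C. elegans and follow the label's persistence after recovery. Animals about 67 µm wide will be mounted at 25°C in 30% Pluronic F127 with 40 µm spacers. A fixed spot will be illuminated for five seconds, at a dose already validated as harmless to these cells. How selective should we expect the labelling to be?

Most reviewers would query light damage, but your validated dose answers that. I am more interested in the clearance, since confined movement can change greatly over a small range of gaps. Fly trackers find that one millimetre of headroom alters walking and social encounters, even with the flies still moving freely.

Your ceiling is the coverslip, and it may be too high to grip. A nucleus could move about 24 µm during illumination, leaving it weakly marked and possibly exposing a neighbour. You might later read that as transfer between cells.

Please specify 30 µm beads, with the coverslip pressed onto a single layer. Adults need flattening to about half their diameter, or slightly less, before movement drops to 1–2 µm per five seconds, and they tolerate this well for ten minutes. As other labs report mixed success, add a pilot that tracks nuclei over the exposure time.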